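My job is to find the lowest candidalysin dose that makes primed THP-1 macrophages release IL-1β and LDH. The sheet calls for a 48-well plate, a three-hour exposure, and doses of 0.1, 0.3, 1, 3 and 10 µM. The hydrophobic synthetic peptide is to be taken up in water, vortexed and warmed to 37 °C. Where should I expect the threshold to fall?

I'd be calculating doses from weighed powder, with no evidence that something so greasy had dissolved. If a substance stays in lumps, much of it is unavailable, so its threshold shifts upward. Lumps can also excite phagocytes in their own right.

Candidalysin in water can remain largely as microparticles despite mixing and heat. So I might see little until the top of my range, since about 10 µM can be needed for the damage that 1 µM causes from DMSO. Any IL-1β up there could be NLRP3 responding to swallowed particles, though that explanation is only probable. I'd report too high a threshold, perhaps for the wrong stimulus. Since labs disagree, I need to see for myself.

I'll dissolve the dry peptide in neat DMSO, at 302 µL per net mg for 1 mM, and keep the same doses with 1% DMSO throughout, after checking tolerance. I expect activity by about 1 µM, and will add lower doses if 0.1 µM is already active. Before quoting a threshold or a pathway, I'll compare the working dilutions with vehicle at 200×, where I should find no microparticles.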